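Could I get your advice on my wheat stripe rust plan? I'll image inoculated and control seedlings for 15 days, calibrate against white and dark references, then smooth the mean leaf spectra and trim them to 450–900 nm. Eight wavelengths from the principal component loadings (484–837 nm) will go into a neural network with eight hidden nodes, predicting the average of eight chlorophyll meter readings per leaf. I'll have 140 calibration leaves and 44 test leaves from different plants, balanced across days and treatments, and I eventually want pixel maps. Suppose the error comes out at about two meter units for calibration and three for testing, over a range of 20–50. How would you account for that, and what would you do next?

A network with eight inputs, eight hidden nodes and one output has 81 adjustable parameters, fitted here to 140 leaves. It can therefore learn some noise, making the calibration error optimistic. An error estimated from 44 leaves is itself uncertain by roughly 10%, so chance could contribute to the gap, but probably would not explain all of it.

Keeping only eight wavelengths might discard useful information, especially since principal components are chosen without reference to chlorophyll. To matter, the omitted bands would need to carry substantial independent signal. That is unlikely because chlorophyll features are broad and neighbouring bands are highly correlated. Provided the selection covers the green, red, red edge and near infrared, little should be lost. Meter noise and patchy infection probably contribute more, since eight spots only approximate a whole leaf.

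Pixel mapping is a further step. Individual pixels are noisier than leaf means, and pustules or edges may fall outside the training spectra, so the leaf error will not transfer directly to them.

The result would indicate a useful leaf-level model with mild overfitting. Its working accuracy is about three meter units, or 10% of the range. Next, residuals should be checked by day and treatment, and a smaller or regularised network compared with full-spectrum partial least squares, using cross-validation grouped by plant within the calibration set. Mapping can then proceed, with edges and glare masked, pustules flagged, and predictions checked against meter readings at marked spots. A separate inoculation batch would test how well the model transfers.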